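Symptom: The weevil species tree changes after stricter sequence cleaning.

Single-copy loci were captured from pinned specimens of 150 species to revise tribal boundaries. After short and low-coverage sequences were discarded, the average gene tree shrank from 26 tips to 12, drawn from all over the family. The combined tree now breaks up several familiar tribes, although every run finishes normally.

Likely cause: Cleaning raised the missing fraction from about 83% to 92%. Hybrid weighted ASTRAL, the natural choice for noisy genes, can lose to unweighted ASTRAL-III at around 80%. Beyond 90%, ASTRAL-III can itself falter on data it previously handled well.

Diagnosis: For each gene, calculate 1 − (species present / total species). Plot presence by tribe to confirm that absences are scattered.

Remedy: For these weevils, run Asteroid, unweighted ASTER (the newer ASTRAL) and ASTRAL-III together. Asteroid usually does best, and adding its splits to ASTRAL-III's search largely repairs that program's weakness. Give ASTRAL-III the original gene trees. It ignores supports and needs no collapsing, and adding supports can arbitrarily resolve polytomies among identical sequences.

Other diagnoses: With scattered gaps up to about 60%, use hybrid weighted ASTRAL. Between 60% and 80%, compare it with ASTRAL-III, since the crossover is unknown. If loci are confined to clades, prefer support-weighted ASTRID, though this is untested beyond roughly half missing. For either weighted method, retain weak branches and rescale each aBayes support s to (3s − 1)/2.

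Cross-check: Weighted ASTRID is very fast. It sums supports along the path between two species, counting terminal branches as one, averages over genes containing both, imputes unobserved pairs and builds a balanced minimum evolution tree. However, ASTRID is not statistically consistent under random deletion, and its performance varies on data this sparse. Confirm that imputation is on, compare its tree with the other three, and flag conflicting clades.

If doubt remains: These thresholds rest on limited simulations and may shift with more genes or newer software. Asteroid and unweighted ASTER have not been ranked against weighted methods. Simulate genes on a plausible species tree, impose your absences, re-estimate trees and supports from the reduced alignments, and compare Robinson–Foulds errors across paired replicates.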